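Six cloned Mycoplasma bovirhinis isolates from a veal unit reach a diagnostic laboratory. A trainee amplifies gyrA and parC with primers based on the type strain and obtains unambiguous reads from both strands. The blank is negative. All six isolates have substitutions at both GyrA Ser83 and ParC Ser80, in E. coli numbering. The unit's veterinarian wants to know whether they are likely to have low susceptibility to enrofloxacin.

Question 1: When can sequencing just these two genes give the wrong prediction in this species?

Answer: It can do so when parC reads as wild type. Many field isolates, including most in Japan, carry a divergent homolog called parC′ that needs its own primers. A Ser80 substitution confined to that copy goes unseen, making the isolate look more susceptible than it is. Such a call needs a separate parC′ sequence.

Question 2: Could that error have affected these six isolates?

Answer: It could not, because none gave a wild-type parC read. Low susceptibility is predicted by a GyrA Ser83 substitution together with a Ser80 substitution in at least one homolog, and each isolate already meets that condition. The call would be the same whether parC′ were absent, unchanged or mutated.

Question 3: What should the trainee tell the veterinarian?

Answer: The trainee should report predicted low susceptibility for all six from the existing reads. The report should explain that this predicts an MIC group rather than treatment outcome, and that clinical breakpoints have not been established.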